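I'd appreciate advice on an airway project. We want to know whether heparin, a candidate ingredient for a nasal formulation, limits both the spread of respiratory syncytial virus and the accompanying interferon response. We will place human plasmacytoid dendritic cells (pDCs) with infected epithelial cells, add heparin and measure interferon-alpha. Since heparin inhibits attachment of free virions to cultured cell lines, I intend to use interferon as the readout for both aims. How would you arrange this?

Give each aim its own assay. Inhibition of free virions may not carry over to infected cells, and interferon need not follow spread. With an HTLV-1-infected line, 50 U/mL heparin increases pDC contacts and interferon while transmission does not detectably change, although that virus attaches to heparan sulfate. The reason is unknown, as is whether your virus does the same. The amounts below come from the HTLV-1 system, so check that they suit epithelial cells.

1. Reread the inhibition evidence for the form of virus used and the moment heparin was added. Treating virions before attachment is a different test from treating an already infected culture.
2. Divide each donor's pDCs between no heparin and a range of doses. Start with 20,000 pDCs and 20,000 infected cells, take supernatant at 20–24 hours, and compare each donor with their own control.
3. In parallel, measure passage from infected cells to susceptible target cells under the same treatments. This matters most for your formulation. Include an inhibitor known to work against the cell-associated form of your virus in both assays. For HTLV-1, the envelope's receptor-binding domain fills that role, but you will need your own equivalent.
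4. Expose pDCs to a TLR7 agonist with and without heparin. If the response changes, suspect that heparin affects pDCs directly.
5. Assess contacts separately by mixing 100,000 fluorescent infected cells with 40,000 pDCs in low-adherence plates for 4–5 hours. Fix, stain for CD123, and use imaging flow cytometry to obtain conjugates divided by the sum of conjugates and single cells. Stay within one infected line, since a line that forms more contacts does not necessarily induce more interferon.

Credit heparin with limiting sensing only if interferon goes down and the agonist response stays intact. Credit it with limiting spread only if target-cell infection goes down. Where your control inhibitor lowers an outcome and heparin does not, drop that claim at that dose.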